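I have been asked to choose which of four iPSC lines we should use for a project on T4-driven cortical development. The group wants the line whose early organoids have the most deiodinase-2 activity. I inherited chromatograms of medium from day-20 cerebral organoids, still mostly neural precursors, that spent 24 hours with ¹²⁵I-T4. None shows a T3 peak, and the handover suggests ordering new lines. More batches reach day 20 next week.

I cannot reject any line on these traces. Precursor-rich tissue can have active enzyme without releasing detectable T3. Retention in the cells is a possible, unproven reason, and deiodinase-3 may also destroy the product. My ranking has to come from broken cells, with the entire reaction extracted.

I will harvest several pools per batch on exactly day 20, because a few days of growth could masquerade as a line difference. After sonicating them on ice in phosphate-EDTA-sucrose buffer and saving a protein aliquot, I will pilot 200 µL reactions containing 50–100 µg protein, 20 mM dithiothreitol, 1 nM T4 and 100,000 cpm freshly purified outer-ring tracer. Each also gets 10 nM unlabeled T3 to compete for deiodinase-3. After 1–3 hours at 37°C, I will add two volumes of cold methanol, spin, and chromatograph the extract.

The rate is 2 × T3 count fraction above tissue-free blanks × pmol T4 ÷ (mg protein × hours), provided formation is linear and under 20% of T4 is consumed. I will rank enzyme capacity from batch means before we order anything.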